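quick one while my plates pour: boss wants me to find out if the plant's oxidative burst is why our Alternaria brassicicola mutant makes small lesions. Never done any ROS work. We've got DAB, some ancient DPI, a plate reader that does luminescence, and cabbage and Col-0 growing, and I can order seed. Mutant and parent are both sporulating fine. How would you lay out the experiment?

Test whether removing the burst rescues the mutant. Order rbohD seed (ideally an activation-impaired line, since the knockout has altered growth and defence hormones) and inoculate it alongside Col-0 with parent, mutant and mock. Try 5 µl drops at 500,000 spores/ml on eight plants per combination, keep humid, score lesion size and frequency at 3 to 5 days, and run it three times. The parent may change too, so divide the mutant/parent ratio on rbohD by that on Col-0. A confidence interval above one implicates the burst, even if rescue is partial.

Pilot Col-0 now, since it's fairly resistant and lesions may be too small to compare. Also stain infected leaves at 24 and 48 hours with DAB (1 mg/ml, pH 3.8, overnight, dark), then clear in hot ethanol. Browning shows peroxide, but not causation.

Your fallback is cabbage with 5 to 10 µM DPI and a DMSO control. Buy fresh and check germination, because DPI also inhibits fungal oxidases. Skip the plate reader for now.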